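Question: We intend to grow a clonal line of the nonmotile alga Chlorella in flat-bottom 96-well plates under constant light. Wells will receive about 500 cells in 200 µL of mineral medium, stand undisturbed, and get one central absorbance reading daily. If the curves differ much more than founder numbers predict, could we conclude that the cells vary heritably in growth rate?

Best answer: You would be reading one spot beneath a few cells that sink and reproduce where they lie. Such growth tends to be patchy, so the signal can vary with location even when total growth is identical.

Sparse yeast in static wells give discordant curves in this way. For Chlorella it is a suspicion, but algal clusters falling inside or outside your beam could masquerade as fast and slow lineages, so the conclusion wouldn't follow.

Settled cells need to form a continuous lawn to read reproducibly. Yeast manage that from about OD600 0.01 in 200 µL, but you must find your own figure. Try several heavier inocula, with at least four wells each, and examine the floors microscopically. If placement is responsible, the curves should converge as the gaps disappear. Work at the lowest density giving both even cover and agreement.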